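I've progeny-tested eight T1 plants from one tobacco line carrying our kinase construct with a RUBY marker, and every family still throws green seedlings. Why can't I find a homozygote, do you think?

My best guess is that homozygotes are being missed, either because they silence RUBY or because a double dose of the construct makes them weak or inviable. With one insertion, a third of red T1 plants should be homozygous, so missing eight times by luck has only about a 4% chance.

Count 100 to 200 seedlings per family, note germination, and PCR about ten greens from each for the construct. Greens that carry it indicate silencing, and you may already have a homozygote. Confirm by copy number qPCR and check that the kinase is still expressed.

If the greens lack it, use the ratios. Three red to one green suggests bad luck or that you picked vigorous hemizygotes, so test another 15 to 20 plants, including the smallest and darkest. Two to one, especially with aborted or ungerminated seed, suggests homozygotes die. One to one suggests failed transmission through pollen or eggs, which reciprocal crosses to wild type will distinguish.

If homozygotes really are unobtainable, check two independent lines. Normal segregation there implicates this insertion site, so switch lines. The same problem implicates the construct, so use red hemizygotes with their PCR-negative siblings as controls, or try an inducible kinase with another marker.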